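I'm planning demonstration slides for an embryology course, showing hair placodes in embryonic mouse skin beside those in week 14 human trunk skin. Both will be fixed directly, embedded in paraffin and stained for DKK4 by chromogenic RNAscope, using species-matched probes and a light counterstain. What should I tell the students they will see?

Your demonstration assumes that a label for a structure in one animal will label it in another. Shared anatomy and signalling don't guarantee that for any individual gene. Here the students would see strongly stained mouse placodes and blank human skin, and might decide that the human placodes hadn't formed yet.

On the limited evidence available, native human fetal placodes have no detectable DKK4 staining, although they express other WNT targets. Nobody knows why. Screening blocks by RT-PCR won't help, because it can amplify transcripts too scarce to see.

Tell the class to expect that blank, and stain adjacent sections for EDAR so that they can find the placodes. To show that the human probe works, add explants cultured for about 20 hours in 250 ng/mL WNT3A plus 500 ng/mL RSPO2, with vehicle-treated partners. These should stain clearly and weakly, respectively.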